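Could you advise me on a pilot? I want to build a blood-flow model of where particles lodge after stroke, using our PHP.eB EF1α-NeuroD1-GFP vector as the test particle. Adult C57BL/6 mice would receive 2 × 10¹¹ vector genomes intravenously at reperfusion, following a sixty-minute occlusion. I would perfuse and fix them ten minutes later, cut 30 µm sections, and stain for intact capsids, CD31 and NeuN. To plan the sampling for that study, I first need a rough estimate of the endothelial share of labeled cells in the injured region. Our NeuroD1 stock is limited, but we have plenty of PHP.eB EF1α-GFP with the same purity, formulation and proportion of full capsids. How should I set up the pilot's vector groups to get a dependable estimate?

Do I need the NeuroD1 vector to learn where its particles lodge? Only if its cargo changes their distribution, or my ability to count them, within ten minutes.

Could NeuroD1 alter cell identity, NeuN staining or the injured vessels? Given days, it might. But the vector must first enter a cell, reach the nucleus, uncoat and be transcribed and translated. Ten minutes allows no meaningful production of NeuroD1 or GFP.

Would that leave me with nothing to detect? No, because the stain recognizes intact capsids, and both vectors present the same PHP.eB shell.

Could the different genome length change where a particle goes? The DNA is enclosed, while particle size and binding to endothelial LY6A, which supports PHP.eB uptake in C57BL/6 mice, depend on the capsid exterior. I see little room for an effect on a rough estimate.

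What about the rest of the injection? Contaminants, excipients or competing empty capsids could affect distribution, but purity, formulation and the proportion of full capsids all match. The same genome dose therefore delivers the same capsid load.

Might perfusion remove loosely bound particles, or ischemia weaken NeuN staining? Both are possible, but they would act equally in the pilot and the main study, so the pilot would still predict what that study will count. The endothelial share also rests on CD31 and capsid staining rather than on NeuN.

What would I run, then? I would use a single group given PHP.eB EF1α-GFP and save all the NeuroD1 stock for the main study. I would keep the sixty-minute occlusion, 2 × 10¹¹ vector genomes at reperfusion, ten-minute fixation and staining as planned, and calculate for each mouse the fraction of capsid-labeled cells in the injured region that are CD31-positive. I expect endothelium to dominate so early. The exact share is uncertain, but I am highly confident that the GFP vector is a sound substitute for estimating it.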